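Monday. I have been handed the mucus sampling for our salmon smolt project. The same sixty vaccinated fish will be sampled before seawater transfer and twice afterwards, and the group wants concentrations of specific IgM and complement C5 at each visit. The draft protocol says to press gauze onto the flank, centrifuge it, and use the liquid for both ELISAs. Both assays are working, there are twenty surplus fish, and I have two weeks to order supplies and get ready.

Gauze for everything would be tidy, but it could hold back IgM even while letting C5 through. Doing that identically at every visit would still understate IgM and might erase the weak responders. Wipes tend to have the opposite weakness, and cotton can lose both. My starting guess is therefore wipes for IgM and gauze for C5, although that rests on few products and I need to test ours.

I'll scrape the surplus fish and divide each sample into three 300 µL aliquots. These go into 0.45 µm centrifugal filters containing wipe, a comparable amount of gauze, or nothing. The empty one matters most, because without it I cannot see a loss that both materials share.

After ten minutes at 13,000 × g and 4°C, I'll assay both proteins, keeping matched aliquots on one plate, and read concentrations from reference curves. Percentage recovery is 100 × absorbent concentration / control concentration. I want it high and steady across weak and strong samples.

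Unless one material passes for both, each fish gets two pieces, at fixed sites, in separate tubes. I must also check liquid yield and skin condition on live fish.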